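Can a protein be plentiful and still give almost no band on a western blot? It can if the antiserum was raised against an unmodified peptide and the real protein bears a fatty acid close to that site, possibly obstructing recognition. Any detector tuned to one version of its target risks confusing modification with absence.

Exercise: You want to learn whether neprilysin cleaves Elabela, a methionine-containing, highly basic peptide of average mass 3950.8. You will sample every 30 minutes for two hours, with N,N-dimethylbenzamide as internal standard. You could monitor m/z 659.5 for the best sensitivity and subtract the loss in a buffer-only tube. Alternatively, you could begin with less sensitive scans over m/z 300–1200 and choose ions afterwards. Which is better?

Solution: The first option decides in advance what surviving peptide will look like, so any survivor with an added group drops out of the count. The fixed channel is the antiserum, and oxygen on methionine is the fatty acid, although here the reason for the miss is certain: the mass moves. A resistant peptide could acquire a convincing half-life.

Take the second option. Close to half of the Elabela can be oxidized after two hours with its backbone intact, and the buffer-only tube is no dependable correction, because the enzyme preparation may influence oxidation. In scans of the first and last samples, look for the sixfold-charged ions at 659.5, 662.1 and 664.8, which carry zero, one and two extra oxygens. Record those present at every time point, remembering that sulfoxides usually elute earlier. Calculate R as their summed area divided by the standard's area, and report percent uncleaved as 100 × R(t)/R(0).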